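An unstained root nodule can hold bacteria that were supposed to carry a stain marker. Some wild rhizobia drop the marker plasmid while growing without antibiotic, so their descendants go uncounted or are credited to a rival strain.

T cells carrying an HIV reporter also change as they divide. Those expressing viral genes are probably outcompeted, so a late harvest can conceal the inhibition of integration by a drug that also silences the virus. By different routes, both populations cease to match their starting description.

Exercise.

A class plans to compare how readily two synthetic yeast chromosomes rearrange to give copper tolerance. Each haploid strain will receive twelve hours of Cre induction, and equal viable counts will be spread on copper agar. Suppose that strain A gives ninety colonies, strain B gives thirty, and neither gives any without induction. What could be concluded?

Solution. Colony number, like the stain, stands in for a genotype that nobody has verified. Recombination, like viral expression, penalises cells, so those that miss it probably become overrepresented. Both counts may overstate rearrangement, perhaps unequally, and even the ranking could be wrong.

The class could conclude only that A yields more induction-dependent colonies. Blank controls do not make these rearranged. Under ethanol selection that assumption can inflate the number roughly two- to fourfold, and whether copper behaves similarly must be tested.

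Repeat with a loxP cassette whose inversion makes cells permanently record Cre activity as leucine independence once induction ends, plating on copper without leucine. For each strain, screen random colonies by PCR around loxPsym sites and sequence several negatives. If fractions p and q, respectively, show changes, multiply its count by p + (1 − p)q, and compare the results with their uncertainties.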